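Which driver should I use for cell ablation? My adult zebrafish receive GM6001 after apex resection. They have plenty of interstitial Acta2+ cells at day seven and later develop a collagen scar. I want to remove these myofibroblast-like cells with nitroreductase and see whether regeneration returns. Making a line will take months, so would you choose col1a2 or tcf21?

Either driver could miss your target. Those extra Acta2+ cells lack a col1a2 reporter, while fibroblasts in resected zebrafish hearts activate postnb and fn1a/b without measurably inducing acta2. Drop "myofibroblast-like", because it is steering your design.

Before building anything, stain treated fish from existing reporter lines for Acta2, nuclei and fli1a. Exclude vessels and calculate the fraction of Acta2+ cells carrying each reporter. Check both, since the evidence rests on col1a2 alone. If overlap is negligible, ablation would test the role of fibroblasts without directly removing your cells. Endocardium is a possible, unproven source.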